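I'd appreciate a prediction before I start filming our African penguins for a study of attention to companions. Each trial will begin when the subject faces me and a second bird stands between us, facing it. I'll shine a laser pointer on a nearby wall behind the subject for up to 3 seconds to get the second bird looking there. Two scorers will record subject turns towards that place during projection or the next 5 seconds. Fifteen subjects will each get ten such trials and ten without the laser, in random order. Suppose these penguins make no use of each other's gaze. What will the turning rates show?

If I imagine this study wrongly reporting gaze following, I have to look for something besides the companion's gaze that happens only in laser trials. The dot itself is the obvious candidate. A subject that saw it and turned would satisfy both scorers, while the no-laser trials would still show a reassuringly low baseline.

How often could that happen? Penguins have laterally placed eyes and a wide visual field, but they also have a blind sector behind the head, roughly several tens of degrees across. Each trial starts with the subject facing you, so a dot well behind it should fall in or near that sector. The dot is small, silent and gone within 3 seconds, and the beam is normally invisible in clear air. To create a gap of, say, 20 percentage points, it would have to catch the subject's eye and provoke a turn in roughly a quarter of trials. That seems unlikely unless it strays to the side or across the bird. An occasional glimpse during a head movement is plausible, but many of those movements would have been scored as turns anyway.

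I also wonder about the second bird lunging after the dot, which could make the subject turn to get out of its way. That would need to happen often, whereas a brief projection should mostly draw a look, and any chasing will be obvious on film.

So, if these penguins make no use of each other's gaze, I expect low and similar turning rates in both conditions, reflecting spontaneous looking around, with at most a small excess in laser trials. I would keep the dot squarely behind the subject and switch it on only once aimed. Some laser trials without a companion would be a cheap way to demonstrate that the dot goes unnoticed, and I expect those to sit near baseline too.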